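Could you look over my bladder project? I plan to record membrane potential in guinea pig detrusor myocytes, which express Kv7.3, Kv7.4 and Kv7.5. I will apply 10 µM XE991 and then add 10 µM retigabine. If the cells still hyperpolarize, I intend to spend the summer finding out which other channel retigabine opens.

That hyperpolarization could still come from Kv7. Your XE991 dose spares about half the current through cloned Kv7.3/Kv7.5, and retigabine drives that remainder above baseline without another target. Cloned Kv7.4 hardly rebounds.

Findings vary between labs, so clamp a few myocytes at your working voltage. Measure Kv7 current in vehicle, in XE991 once inhibition levels off, and in both drugs. If it rebounds, keep Kv7 as a candidate. Commit your summer to other channels if it stays nearly abolished while the cells still hyperpolarize.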